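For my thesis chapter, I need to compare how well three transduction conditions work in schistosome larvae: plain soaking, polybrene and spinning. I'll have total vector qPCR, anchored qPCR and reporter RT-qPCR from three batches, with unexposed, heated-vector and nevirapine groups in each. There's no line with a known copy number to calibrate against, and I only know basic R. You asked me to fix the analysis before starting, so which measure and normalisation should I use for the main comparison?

Use anchored qPCR as the primary measure, normalised to a single-copy schistosome gene and expressed relative to soaking within each batch. It is your closest measure of integration, since total vector qPCR also counts unintegrated and carried-over DNA, while reporter RNA depends on expression. You don't need a copy number standard to report fold differences.

1. Keep the assay consistent. Use equal DNA input, around 100 ng, in triplicate first-round reactions, and run each batch together. Include reactions without anchor primers to measure background, and check that a dilution series of positive DNA in unexposed larval DNA responds proportionally.

2. Set the control criteria now. I'd require signal at least three cycles earlier than the unexposed, heated-vector and no-anchor controls. Treat nevirapine as exploratory, since it can leave the signal undiminished in intact larvae despite integration, possibly through poor drug exposure. Confirm integration by sequencing vector-genome junctions from a representative sample. Show the controls alongside your results, because dividing by near-background values magnifies noise.

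3. Average the technical replicates and calculate y as reference Cq minus anchored Cq. This gives nine values on a log2 scale, provided efficiencies are near 100%. Report non-detects as below detection rather than assigning them a Cq of 40.

4. With batch and condition as factors, run `fit <- aov(y ~ batch + condition, data = d)`, then `TukeyHSD(fit, "condition")`. Raise 2 to the power of each difference and its confidence limits to get fold changes.

5. Plot all nine values, joining points from the same batch. Three batches will only resolve large effects, so emphasise the intervals and don't treat a nonsignificant result as equivalence.

Analyse the secondary measures the same way, normalising total vector to the same gene and reporter RNA to two stable transcripts, with no-RT controls. State in advance that if anchored signal is too weak to quantify, you will compare total vector DNA after subtracting the matched heated-vector value on the linear scale, and describe that as vector DNA above background. Don't subtract the nevirapine value, which could remove your real signal.

Record larval survival too, since a small gain in transduction may not justify losing half the larvae.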